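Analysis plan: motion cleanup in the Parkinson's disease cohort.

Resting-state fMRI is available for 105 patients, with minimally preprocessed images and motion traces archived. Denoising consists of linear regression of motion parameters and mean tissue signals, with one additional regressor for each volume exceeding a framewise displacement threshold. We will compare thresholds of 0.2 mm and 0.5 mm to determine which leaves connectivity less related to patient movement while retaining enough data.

The conventional benchmark processes the cohort once per option, and its weakness is that it conceals any variation between executions. This matters for pipelines containing ICA-AROMA, whose random initialization shifts cohort results, particularly when DiCER follows. Such pipelines need roughly ten full repetitions. Our options apply fixed thresholds to archived traces and then fit a linear model, so they have no such variation. Each will therefore be executed once.

Both options will use the same atlas and the same patients, restricted to those retaining at least four minutes of data at the stricter threshold. Exclusions will be reported.

For each edge, we will compute QC-FC as the across-patient correlation of connectivity with mean framewise displacement. We will tabulate the signed mean, median absolute value and rank correlation with inter-regional distance, together with volumes lost and preservation of known networks.

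Confidence intervals for differences will come from 5,000 paired bootstrap samples of patients. We will adopt 0.2 mm if it clearly lowers median absolute QC-FC without degrading network structure.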